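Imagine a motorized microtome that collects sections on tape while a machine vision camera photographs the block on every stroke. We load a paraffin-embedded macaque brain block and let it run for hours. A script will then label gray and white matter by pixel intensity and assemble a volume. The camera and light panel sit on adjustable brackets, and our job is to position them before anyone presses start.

Your first instinct is probably to point the camera squarely at the block. But wax is translucent, so the script would label tissue that has not yet been reached. Your next idea might be Brewster's angle, with panel and camera on either side at about 57° from normal and a polarizer selecting s-polarized light. That gives you the surface, but blade scratches dominate and the tissues look much alike.

Use that second arrangement as your starting point. With the motor stopped and both tissues exposed, move the panel upward a few degrees and tilt it toward the block. The camera and polarizer stay put. Save frames at several settings. Washed-out anatomy beneath heavy scratches calls for more offset, and ghosts of deeper folds call for less. Pick the best contrast with essentially no ghosts, even if scratches persist.

Only now should you write the intensity rule, using known anatomy, because the brighter tissue may have become the darker one. Nobody has established a best offset, so reslice a short run and check for smearing along the cutting depth.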